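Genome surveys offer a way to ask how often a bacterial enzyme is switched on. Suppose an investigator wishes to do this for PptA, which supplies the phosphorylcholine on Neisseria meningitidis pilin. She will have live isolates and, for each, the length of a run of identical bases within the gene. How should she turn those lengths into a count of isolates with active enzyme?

Runs of identical bases gain and lose units during replication, moving a gene in and out of frame. Yet an intact frame does not guarantee activity. Meningococcal PptA modifies pilin at eight bases and adds nothing detectable at eleven, so counting both overstates activity by the small minority carrying eleven. She should count the proven eight-base allele ON, and eleven and frameshifts OFF. Other in-frame lengths, whose behaviour is still uncertain, stay unresolved. To classify them, she should blot denatured protein for phosphorylcholine, with active and frameshifted controls and with pilin confirmed present.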